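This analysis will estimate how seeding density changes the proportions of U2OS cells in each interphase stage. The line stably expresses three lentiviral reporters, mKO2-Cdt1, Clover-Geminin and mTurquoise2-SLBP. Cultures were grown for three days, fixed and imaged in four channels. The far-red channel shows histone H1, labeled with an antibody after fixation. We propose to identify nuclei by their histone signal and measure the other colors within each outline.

Nuclei will be identified from the far-red channel as proposed. Relying on a histone signal is a concern when it comes from stable lentiviral H1-Maroon1, which can impair U2OS proliferation and is best deleted before packaging. Here the label was applied to endogenous histone after fixation, so it cannot have affected growth. We will segment all intact nuclei, subtract perinuclear background and classify cells from Cdt1, Geminin and SLBP in the usual way. Stage proportions will be compared across densities, with independent cultures as replicates.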